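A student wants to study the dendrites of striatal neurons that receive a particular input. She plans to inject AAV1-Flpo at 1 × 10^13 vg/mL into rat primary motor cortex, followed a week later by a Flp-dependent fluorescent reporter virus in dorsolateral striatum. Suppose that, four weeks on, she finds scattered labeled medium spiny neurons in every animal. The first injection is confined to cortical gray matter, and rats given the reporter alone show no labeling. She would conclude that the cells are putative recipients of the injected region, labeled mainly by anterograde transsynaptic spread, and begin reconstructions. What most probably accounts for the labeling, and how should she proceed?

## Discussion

How could Flp get into a medium spiny neuron? AAV1 at this titer can pass from infected neurons to their targets. It also travels retrogradely, which confuses experiments in reciprocal pathways. Is this pathway reciprocal? No. Motor cortex projects heavily to dorsolateral striatum, and medium spiny neurons do not project back to cortex. They have no axons at the injection site to take up virus.

Could the virus have simply leaked down? The injection is confined to gray matter, with white matter between it and the striatum. That makes direct infection an unlikely main source in every animal. Could the reporter be turning on alone? The reporter-only rats are blank, which argues strongly against it.

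What about an indirect route? Thalamic neurons or other cortical neurons could take up virus from their terminals at the injection site. Some also send branches to striatum. I cannot exclude a little transfer that way. But I expect the dense direct projection from heavily infected cortex to dominate. Her word putative allows for this, and for imperfect synaptic specificity.

Does using Flpo in rats change my expectation? Efficiency may be lower than with Cre in mice. That would mainly mean missed recipients, and she already has labeled cells. Scattered labeling fits an inefficient transfer step, and four weeks is a reasonable time for expression. It also helps her separate dendritic trees. Unlabeled neighbors may well receive the same input, but her claim does not depend on them.

I think anterograde transsynaptic spread from the injected cortex is much the likeliest explanation. She should describe the cells as putative recipients, as planned, and begin the reconstructions.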